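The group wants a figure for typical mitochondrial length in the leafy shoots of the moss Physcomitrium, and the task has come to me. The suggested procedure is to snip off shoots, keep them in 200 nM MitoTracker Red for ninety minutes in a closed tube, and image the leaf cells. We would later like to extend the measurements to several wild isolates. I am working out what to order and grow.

The figure is supposed to describe undisturbed moss, so I need to know that preparation leaves length alone. In Arabidopsis it does not always do so. Halved leaves kept still and dark for two hours or so in a nominal 300 µM MitoTracker Red show longer mitochondria than unstained reporter leaves. That is established for those conditions, and I cannot assume either outcome for moss at 200 nM.

Our much lower dose is tempting reassurance. But the cause has never been pinned down, and it could be the submersion, which we would still have. Running extra tubes will not help, because each would share whatever the procedure does.

For the main figure, I need moss expressing a fluorescent mitochondrial marker. I will mount unstained shoots directly and image each in under four minutes.

Dye would save transforming every wild isolate, so it deserves a proper check:

1. I will first write down the largest length error we could tolerate.
2. I will split matched reporter cultures three ways. One set gets mounted fresh, one gets the full stain, and one spends ninety minutes in identical tubes without dye.
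3. I will have the files coded so that I measure blind, using dye fluorescence for the stained set and reporter fluorescence for the others.
4. I will ask whether the stained-minus-fresh difference, including its uncertainty, falls within my tolerance. The two tube sets matching each other would not be enough, since both could have lengthened.
5. If the dye-free tubes give longer mitochondria, I will try aeration or less time. If only the stained ones do, I will try diluting the dye. Any revised recipe goes through the comparison again.

I will request the reporter line today. The isolates get stained if the recipe passes, and transformed if it does not.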